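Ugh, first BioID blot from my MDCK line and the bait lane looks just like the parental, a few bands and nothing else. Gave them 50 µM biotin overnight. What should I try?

My first bet is that the fusion is poorly expressed. Your biotin dose and timing are standard, and the shared bands are probably the endogenous carboxylases near 75 and 130 kDa, which means the streptavidin detection works. The quickest test is to blot the same lysates for the fusion's tag, including the insoluble pellet if you kept it.

1. If the fusion is absent or faint, stain cells for the tag, since a resistant MDCK pool can be mostly nonexpressers. Sort, pick clones or thaw an earlier passage, and check induction if the vector needs it. If the band is the wrong size, suspect cleavage or a cloning error and sequence the plasmid.

2. If it is in the pellet, you are spinning out the labeled proteins, which is common with junctional and cytoskeletal baits. Lyse directly in hot SDS sample buffer and sonicate for the next blot.

3. If it is full length and soluble, consider biotin access. Tight, polarized MDCK monolayers can label poorly from the apical side, so try subconfluent cells, or add biotin to both sides of a filter.

4. If there is still no labeling, suspect the ligase. Confirm that it is the R118G mutant, since wild-type BirA won't label neighbors, then move it to the other terminus or add a flexible linker. BioID also works poorly in the secretory lumen and needs ATP, so check which way it faces on a membrane bait.

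On the repeat, include HEK293T cells transiently transfected with your construct and, separately, BioID alone. If your fusion labels there, the problem is the MDCK line, and if only BioID alone does, it is the construct. Block in BSA, because the biotin in milk can wipe out a weak ladder.

If both orientations express but label weakly, switch to TurboID and start with 10 to 60 minutes of biotin.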